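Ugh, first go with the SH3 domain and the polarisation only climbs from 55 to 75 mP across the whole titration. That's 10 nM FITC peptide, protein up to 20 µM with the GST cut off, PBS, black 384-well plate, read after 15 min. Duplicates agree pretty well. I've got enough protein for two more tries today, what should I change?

My best bet is that you're only seeing the foot of the curve, since SH3 Kds are often tens of micromolar. Concentrate the protein and titrate from 200 µM, or as high as you can, using single 15 to 20 µL wells to save material. Add 0.01% Tween-20 and include a protein-only blank at the top concentration.

If your curve already flattens at 75 mP, the problem is more likely a small window, because the domain is only about 7 kDa and the dye may swing freely. Use uncut GST fusion if you have any, with a GST control.

Spend the last try repeating whichever works, adding wells with excess unlabelled peptide to confirm specificity. If neither helps, reorder with a shorter linker or the dye at the other end. The dye itself can sometimes weaken binding, so move it or measure the unlabelled peptide's affinity before giving up on the sequence.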